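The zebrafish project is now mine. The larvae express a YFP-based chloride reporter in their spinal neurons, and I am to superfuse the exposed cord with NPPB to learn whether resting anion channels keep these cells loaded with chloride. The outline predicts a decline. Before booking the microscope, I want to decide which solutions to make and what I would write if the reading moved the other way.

I should repeat any NPPB-induced rise in low external chloride before writing "artifact" beside it. A blocker needn't lower the reading: in cultured mouse hippocampal neurons, NPPB pushes it up, and low chloride removes that increase. The support is a handful of cells with no pH readings. For a fish spinal cord, I'll consider a real rise possible without counting on one.

Each recording needs at least four minutes of matched vehicle, followed by 40 μM NPPB alone, with three or four minutes to level off. The culture recipe for 8 mM chloride replaces NaCl and KCl with 147.5 mM sodium gluconate and 2.8 mM potassium gluconate, and retains 2 mM each of CaCl₂ and MgCl₂. I'll make the equivalent gluconate substitution in our fish saline.

Losing the rise would mean it is probably chloride. Keeping it would send me to pH and optical interference, since NPPB is a protonophore and acidity dims YFP.

I'll prepare both salines and reserve sibling larvae for the low-chloride run on the same day.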